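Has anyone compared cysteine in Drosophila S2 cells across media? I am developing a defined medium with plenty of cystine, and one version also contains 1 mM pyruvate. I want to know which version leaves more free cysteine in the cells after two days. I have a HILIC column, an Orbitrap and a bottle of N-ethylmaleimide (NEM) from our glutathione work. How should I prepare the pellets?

Leave NEM out of the extracts you use for this comparison. It traps free cysteine, causing the reversible cysteine–pyruvate adduct, 2MTDC, to dissociate and supply more. Your two media could then look identical despite different free pools, and mild capping does not solve this.

Wash the pellets twice with ice-cold saline, extract in plain 80% methanol, clarify, dry and reconstitute in proportion to cell volume. Look for 1DC and 3GC, which form irreversibly when cysteine meets triose phosphates in living cells. Both appear at m/z 192.0336 in negative mode, so confirm retention and fragmentation with labelled standards. Divide each area by its standard's area, then divide the pyruvate result by the control result.

If both drop while 2MTDC rises and Cys–NEM from parallel pellets holds up, sequestration is the likely explanation. Measure 2MTDC before adding any standards containing NEM, and rule out changes in triose phosphates or conjugate export.

Support for this relative readout comes from cancer cells, so first see whether your signals climb across 50–800 µM cystine.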